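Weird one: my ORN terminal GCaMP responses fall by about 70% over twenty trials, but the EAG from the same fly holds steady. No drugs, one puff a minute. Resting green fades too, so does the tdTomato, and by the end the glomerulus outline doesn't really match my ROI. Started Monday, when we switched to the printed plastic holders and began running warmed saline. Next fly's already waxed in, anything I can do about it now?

This looks like the brain drifting out of focus, most likely because the warm saline is expanding or warping the plastic holder. The fading tdTomato and changing outline point to movement, and the steady EAG says the antenna is fine. Bleaching would dim both channels but wouldn't change the shape.

You can probably save this fly. Turn off the heater and run room temperature saline if the experiment allows. If you need the warmth, perfuse at the final temperature and flow for 15 to 20 minutes with the objective dipped, until the image holds for five minutes. Meanwhile, check that the holder is firmly clamped, the bath level is steady and the wax hasn't lifted.

Before starting, take a tdTomato stack about 20 µm either side of your plane in 1 to 2 µm steps, and save a reference image. Refocus to that between puffs, noting each correction. If refocusing restores the outline, brightness and response, you've confirmed drift. If the last fly is still on the rig, try it on that one first.

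Steady corrections in one direction that taper off suggest thermal settling. Jumps, or a head that moves relative to the holder, suggest wax gripping the plastic poorly, so dry the spot and add a little UV glue. If the cuticle stays put while the brain swells or shrinks, replace the saline, check its osmolarity and cover the warm reservoir. If the right plane is still dim, there's some bleaching too, so lower the laser power.

Before tomorrow's flies, image beads on an empty holder for twenty minutes with the heat off, then on. If they keep moving after warming up, return to the old holders or mount the fly on a metal shim. Flag everything since Monday, because neither xy registration nor a green/red ratio recovers a glomerulus that has left the plane.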